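When working out how an HtrA protease assembles, people usually mutate the catalytic serine to alanine to prevent self-digestion, assume the mutant assembles like the wild type, and expect a trimer. Both assumptions fail for the soluble ectodomain of Streptococcus pneumoniae HtrA made in E. coli. The wild type elutes from a sizing column as a monomer. The inactive S234A mutant gives a hexamer peak alongside its monomer peak, without any added substrate.

The mutation perturbs the protein well beyond the active site, shifting NMR signals across the protease domain and into the PDZ domain. The cause of the hexamer isn't established. Altered coupling between the domains could prime the protein to assemble, or the inactive enzyme could be assembling around E. coli peptides.

Whichever cause is right, size the active wild type beside the mutant, and assign the resting state from the wild type. This comparison exposes a mismatch that the mutant alone would hide. Wild-type S. pneumoniae HtrA, which has low activity in vitro, can be purified without inactivation. Whether it forms hexamers with particular substrates isn't established.

The Enterococcus faecium HtrA and Staphylococcus aureus HtrA1 ectodomains can also be purified as wild type and elute as monomers, though they might assemble at higher concentrations or in other buffers. Do not assume a trimer for a Gram-positive ectodomain. The trimer remains the right starting expectation for the basic unit of Gram-negative and human HtrAs.

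The mutant hexamer is known for the full S. pneumoniae ectodomain, while the isolated protease domain stays monomeric with the same mutation. Whether other homologs or other means of inactivation give a similar mismatch isn't established, so check each one. These soluble constructs also do not tell you the state of membrane-anchored HtrA in cells.

To check, run intact, active wild type and mutant on one calibrated column, in the same buffer, at matched loads spanning your working concentrations. Reinject the peaks to see whether they interconvert, and settle ambiguous masses by light scattering or ultracentrifugation.

If only the mutant gives an earlier peak and you want to probe why, look for bound peptides by mass spectrometry, strip and refold the mutant, and size it again before and after adding substrate back. Whether stripping restores wild-type behavior isn't established, so keep the wild type as the reference.

If the two profiles match, let the mutant stand in for assembly measurements under those conditions. If they differ, report the wild type's state as the resting state of the construct.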